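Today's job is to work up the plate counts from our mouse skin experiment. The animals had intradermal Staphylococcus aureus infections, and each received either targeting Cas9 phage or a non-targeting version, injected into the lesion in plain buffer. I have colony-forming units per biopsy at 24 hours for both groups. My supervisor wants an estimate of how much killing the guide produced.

Killing by delivered Cas9 takes hours, and the bacteria probably have to remain hydrated to express it. That would worry me if buffer had been left on the skin surface, where it dries within minutes and a hydrogel is advisable. These doses went into the dermis, which stays moist, so buffer was suitable and I can read the counts normally. I'll log₁₀-transform each count, subtract the targeting mean from the non-targeting mean, and report that reduction with a confidence interval, treating each mouse as one replicate.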